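Can a growing culture appear not to grow? It can in coloured wood hydrolysate, which bacteria may lighten, probably by degrading its components. The lost colour cancels the added cloudiness in optical density readings. In general, a reading includes whatever the material itself contributes, and that share may change with time.

**Exercise**

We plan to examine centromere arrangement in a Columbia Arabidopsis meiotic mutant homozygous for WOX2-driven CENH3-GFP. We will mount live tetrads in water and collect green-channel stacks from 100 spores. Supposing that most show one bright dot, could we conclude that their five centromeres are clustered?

**Solution**

As with the culture, one optical channel receives both target and background, so either could explain the reading. Centromeres correspond to bacteria. The medium's colour corresponds to a green autofluorescent dot that can occur in meiocytes, tetrads and young microspores, even without a transgene, until the mid-uninucleate stage. Here background adds a feature, and would falsely suggest clustering.

Cultures can be corrected by subtracting their supernatant readings. Subtraction won't rescue these tetrads, because WOX2 labelling hasn't begun.

Count late uninucleate microspores instead, when the reporter is visible and the single nucleus is still decondensed. Laboratories report mixed results, so image nontransgenic buds of successive ages at the same settings, and check that any dot has gone by your chosen stage. Compare the mutant's counts there with those of a normal diploid reporter plant.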